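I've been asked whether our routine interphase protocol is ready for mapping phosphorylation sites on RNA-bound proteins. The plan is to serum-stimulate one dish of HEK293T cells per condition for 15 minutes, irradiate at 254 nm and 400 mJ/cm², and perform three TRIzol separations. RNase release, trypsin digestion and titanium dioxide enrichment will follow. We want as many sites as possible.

I notice that two selections run in series, so the second has only what the first delivers. A low capture rate that is tolerable alone can become ruinous when I then keep just a sliver of the product.

For most proteins, our first selection requires a crosslink, and UV probably gives one to only a small share of bound proteins. Phosphopeptides will be a small share of that. I'd expect a sparse map dominated by abundant proteins, and we might decide that serum barely affects the rest.

So I want to change the crosslinker before we run. Mild formaldehyde recovers much more protein in this separation, still in an RNase-dependent way, without bringing in actin or histone H3. I'll use 0.1% in PBS for 10 minutes at room temperature, then 125 mM glycine for 5 minutes. I don't know how well the gain carries through to phosphopeptides, so I'll compare both crosslinkers on equal inputs first. Because formaldehyde can hold indirect partners, any phosphoprotein that we want to call a direct binder gets a UV experiment afterwards.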